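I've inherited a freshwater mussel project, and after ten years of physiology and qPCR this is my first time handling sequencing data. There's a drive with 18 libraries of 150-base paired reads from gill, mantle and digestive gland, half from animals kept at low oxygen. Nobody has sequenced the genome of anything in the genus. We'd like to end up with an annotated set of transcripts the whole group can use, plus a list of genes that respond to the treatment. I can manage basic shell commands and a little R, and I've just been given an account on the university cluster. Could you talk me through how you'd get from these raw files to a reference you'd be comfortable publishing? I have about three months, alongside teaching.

I'd build one Trinity assembly from all 18 libraries, and three months is realistic. Spend the first fortnight backing up the drive, making a sample sheet, running FastQC and MultiQC, and trimming pairs together with fastp. Ask the sequencing provider whether the libraries are stranded, because Trinity needs that setting.

Try a small subset first, then assemble with default read normalisation, requesting roughly 32 cores, 250 GB of memory and several days. rnaSPAdes is a good alternative if memory is tight.

In month two, reduce redundancy with EvidentialGene, since mussels are often highly heterozygous. Aim for over 90% complete metazoan BUSCOs and over 80% of reads mapping to the full assembly, then check that thinning lowers duplicated BUSCOs and preserves completeness. If you compare assemblies by quality score, DETONATE tends to favour completeness even with heavy duplication, and TransRate leanness even with fragmentation. They sometimes agree, so check both, then take the least duplicated of those with similarly high BUSCO completeness. Annotate the proteins with DIAMOND against UniRef90 and eggNOG-mapper, removing clear algal, bacterial and parasite sequences. Many transcripts will remain unnamed, which is normal.

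Use the last month to quantify with Salmon, sum to genes with tximport and run DESeq2 for each tissue at FDR 0.05. Inspect the PCA first for swapped samples. With presumably three animals per group, you'll mainly detect large responses, which your qPCR could confirm in independent animals.

Record commands and versions as you go, and deposit the reads in SRA and the assembly in TSA. Submit early, as NCBI's contamination screen often requires corrections.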